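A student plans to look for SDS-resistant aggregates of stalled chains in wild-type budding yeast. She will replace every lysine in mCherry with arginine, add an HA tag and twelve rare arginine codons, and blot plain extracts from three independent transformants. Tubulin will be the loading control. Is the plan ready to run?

The design assumes that an edit removes only the property at which it is aimed. Properties that rely on the same residues tend to be lost together. Shortening a protein tail to weaken its binding to 14-3-3, for instance, also reduces the phosphorylation that binding needs, so cell assays exaggerate the loss of affinity.

Here the substitutions should protect mCherry from Ltn1 and allow Rqc2 to add alanine-threonine tails, but they might also destabilise it. The student could mistake a shortage of protein for an inability to aggregate. This is only a suspicion for mCherry. Lysine-free GFP, however, accumulates poorly, possibly from misfolding, and with this stall gives tails but no aggregates in plain extracts.

She should first make mCherry with and without lysines, each ending at a stop codon, and compare the bands. A much weaker lysine-free band warns against the carrier. Better still, she should adopt lysine-free Protein A ZZ, which remains abundant, stalled by a hammerhead ribozyme. That combination gives conspicuous aggregates, which she should score separately from the tail smear just above the monomer.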